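When does an unstained ovary really lack germ cells? In hybrid fruit flies, a standard antibody recognises only one parent species' version of the germ-cell protein Vasa. Early cells can display only the other version, so occupied regions look empty.

In fetal mice, bridges between germ cells are often counted by the protein TEX14. It accumulates after bridges form, so many young bridges go uncounted. In each case, a marker for one kind has been trusted to find every kind. Now consider a hospital plan.

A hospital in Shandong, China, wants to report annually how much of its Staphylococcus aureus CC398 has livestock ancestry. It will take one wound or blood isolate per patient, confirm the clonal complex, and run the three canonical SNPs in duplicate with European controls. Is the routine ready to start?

Again we have one signature representing a mixed class, and whatever lacks it will vanish from the total. The SNPs are our antibody, and the classic Western livestock lineage is the version they recognise. Duplicates will agree while any other livestock ancestry is credited to humans.

We know that China has a separate animal-adapted clade that types as "human", so the routine needs changing. Put the isolates in a core-genome tree with international references and regional animal genomes, including methicillin-susceptible ones. Count both livestock clades, supporting the regional assignment with missing immune evasion genes and tet(L) rather than tet(M). Report this as ancestry, since it doesn't prove animal contact.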